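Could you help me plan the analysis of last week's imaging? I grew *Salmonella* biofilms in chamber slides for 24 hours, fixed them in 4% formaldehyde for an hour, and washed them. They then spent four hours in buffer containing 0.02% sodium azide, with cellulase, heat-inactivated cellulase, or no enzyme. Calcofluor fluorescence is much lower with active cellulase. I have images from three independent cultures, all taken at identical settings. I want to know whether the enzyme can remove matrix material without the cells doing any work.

A hasty verdict would reject your result because the azide dose looks too low, and that would waste a sound experiment. The objection applies to living, established biofilms, which can keep responding at preservative concentrations and may need roughly 6% for 2 hours, confirmed by luminescence and washout controls. Yours were fixed in formaldehyde before they met the enzyme. Their metabolism had already ended, so proceed with the standard analysis.

1. Measure mean Calcofluor intensity in fields chosen without regard to brightness, and check that the images are not saturated.
2. Subtract background and average the fields within each chamber.
3. For each culture, calculate percent signal remaining as 100 × cellulase intensity / no-enzyme intensity. Repeat this for the inactivated enzyme.
4. Plot all three cultures, treating each as one replicate.

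A consistent decrease confined to active cellulase supports removal of Calcofluor-binding material without cellular metabolism. State that the samples were fixed, because cross-linking can change enzyme access and these images do not establish whether a living biofilm would detach.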